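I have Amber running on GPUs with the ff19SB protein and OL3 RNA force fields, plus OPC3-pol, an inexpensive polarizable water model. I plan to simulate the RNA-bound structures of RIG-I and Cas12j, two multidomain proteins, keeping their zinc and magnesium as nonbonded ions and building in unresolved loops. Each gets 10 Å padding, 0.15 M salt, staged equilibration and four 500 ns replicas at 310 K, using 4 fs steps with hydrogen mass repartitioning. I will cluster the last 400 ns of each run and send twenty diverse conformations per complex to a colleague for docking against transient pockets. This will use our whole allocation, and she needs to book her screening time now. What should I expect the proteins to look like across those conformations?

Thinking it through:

Ordinarily we would expect intact domains, moving loops and modest hinge motions over 500 ns, but that assumes these settings keep the proteins folded. Hydrogen mass repartitioning alters kinetics somewhat without changing the equilibrium energy landscape, and OPC3-pol is designed to tolerate long steps, so 4 fs is an unlikely source of trouble. Nonbonded zinc can lose its proper coordination, and rebuilt loops can start strained, but after staged equilibration those effects should be mostly local.

The water reaches much further, because it competes for every hydrogen bond and salt bridge. The usual partner for ff19SB is OPC, and OPC3-pol is a different model. Its dipole grows in the field of a charged group, gaining extra stabilization, while our fixed-charge protein and RNA cannot respond likewise to each other. Breaking an internal contact and hydrating both partners can therefore become too favourable. Even a bias of 0.1 kcal/mol across thirty contacts totals 3 kcal/mol, shifting an equilibrium over a hundredfold at 310 K. RIG-I and Cas12j depend on many such contacts between flexibly linked domains and RNA, so they are particularly exposed.

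If they expand, 10 Å of padding could let them touch their periodic images, adding further distortion. Four replicas would not protect us, since all share the same bias. Selecting for diversity would then favour the most damaged frames, whose artificial gaps would look like attractive transient pockets to a docking program.

My forecast is a substantial risk that many of the twenty conformations will be swollen or partly unravelled, with separated domains and loosened RNA contacts. I think that is more likely than not, although its extent is uncertain. We should switch production to ff19SB and OL3 with OPC and matching ion parameters, and spend a small initial share of the allocation checking radius of gyration, secondary structure and interdomain contacts in both complexes. Our colleague should book for a date after those runs, rather than count on usable OPC3-pol structures.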